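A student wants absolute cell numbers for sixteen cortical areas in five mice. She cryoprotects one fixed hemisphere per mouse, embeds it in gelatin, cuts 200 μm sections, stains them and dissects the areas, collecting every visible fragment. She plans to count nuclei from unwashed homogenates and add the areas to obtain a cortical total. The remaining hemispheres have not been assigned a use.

**1. Which detail of the preparation matters most for her total?**

The cortex becomes many small fragments before it is homogenized. Such handling can leave the sum about 25-30% below an intact count, even without washing. Nuclei cut by the blade explain only a few percent. Small losses from cutting, trimming and transfer probably accumulate, although their separate shares are unknown. Neither collecting all visible pieces nor obtaining consistent aliquots establishes recovery.

**2. How should she obtain absolute numbers?**

She should leave each remaining hemisphere unsectioned, dissect its cortex whole and count it. Outer boundaries and white matter treatment must match between sides, or anatomical differences will look like loss.

On the sectioned side, she should pool pieces by area, homogenize each pool in a known volume, such as 500 μl containing DAPI, and sample directly from the homogenizer. For each mouse, she calculates F = intact total / sum of regional counts. She multiplies every area by that mouse's F, then averages across mice, reporting raw counts and factors alongside.

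Finally, she checks that F is similar among mice and compares the intact totals with independent counts using the same anatomical definition. Agreement between corrected sums and intact totals proves nothing, because the formula forces it. The correction assumes symmetric hemispheres and equal proportional loss across areas and cell types. It leaves percentages unchanged and cannot repair selective loss.

**3. What if the remaining hemispheres become unavailable?**

With this workflow, she can multiply by about 1.4 and describe the results as estimates using a borrowed factor. Support for that value is limited, so she should allow at least 1.25-1.6 and calibrate on a few paired hemispheres when possible. Other section thicknesses, larger brains or coarser dissections require a fresh factor, and it never applies to tissue homogenized whole or to stereology.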